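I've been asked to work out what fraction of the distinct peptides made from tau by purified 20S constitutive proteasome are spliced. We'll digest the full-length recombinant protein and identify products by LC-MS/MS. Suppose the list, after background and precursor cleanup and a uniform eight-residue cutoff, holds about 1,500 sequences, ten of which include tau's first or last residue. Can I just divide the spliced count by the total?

That division causes trouble when short synthetic peptides are used to represent proteins. Products bearing a substrate end are plentiful there, and about half score as spliced, against around an eighth of internal ones, so the two groups need separate reporting.

My list would have only ten end-bearing sequences among 1,500. However they were assigned, they would shift the answer by less than one percentage point. They would also come from the protein's own ends. With the cleanup already covered, I'll divide unique spliced sequences by all unique sequences and report that one figure.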